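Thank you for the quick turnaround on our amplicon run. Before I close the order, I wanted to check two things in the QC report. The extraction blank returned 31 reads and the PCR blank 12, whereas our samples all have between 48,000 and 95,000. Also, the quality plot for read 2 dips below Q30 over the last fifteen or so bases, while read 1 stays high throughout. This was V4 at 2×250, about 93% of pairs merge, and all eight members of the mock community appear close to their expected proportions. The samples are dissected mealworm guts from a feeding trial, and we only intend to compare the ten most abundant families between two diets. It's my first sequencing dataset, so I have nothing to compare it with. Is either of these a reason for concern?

Neither is a concern. This is a good run, and you can close the order.

Your larger blank has less than 0.1% of the reads in your smallest sample. A few dozen reads are routine, usually from index misassignment or trace reagent DNA, and won't affect your ten most abundant families.

Read 2 normally loses quality towards its end. Because V4 is only about 253 bases long, your reads overlap extensively, and read 1 covers that weaker stretch. The 93% merge rate and accurate mock community confirm that it worked.

To get started on the analysis:

1. Back up the raw FASTQ files and QC report, and note the primers and whether they have been removed.
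2. Remove any remaining primers and run DADA2. Truncating at about 220 bases for read 1 and 200 for read 2 leaves ample overlap.
3. Assign taxonomy with SILVA and remove chloroplast and mitochondrial reads, since plant material in the feed could otherwise look like a diet effect.
4. Compare the families between diets, correcting for the ten tests. If larvae shared containers, treat the container as the replicate.

Keep the blank counts and mock results for your methods section, as reviewers often ask for them.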